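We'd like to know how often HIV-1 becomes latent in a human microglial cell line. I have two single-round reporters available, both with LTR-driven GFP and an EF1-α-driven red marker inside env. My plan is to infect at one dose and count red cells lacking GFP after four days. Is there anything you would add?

In T cells, a marker between the tat/rev exons can deplete Tat and Rev, producing artificial latency, and yours occupy that region. Reports from different labs disagree, so transfect each construct beside its unmodified parent and quantify spliced tat and rev RNA by RT-qPCR, relative to gag. Similar levels mean you can keep it. Much lower levels mean moving the marker downstream of the second coding exons and retesting.

Because more virus can mean less latency, titrate both reporters on your microglia and compare their silent fractions at equal total infection.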